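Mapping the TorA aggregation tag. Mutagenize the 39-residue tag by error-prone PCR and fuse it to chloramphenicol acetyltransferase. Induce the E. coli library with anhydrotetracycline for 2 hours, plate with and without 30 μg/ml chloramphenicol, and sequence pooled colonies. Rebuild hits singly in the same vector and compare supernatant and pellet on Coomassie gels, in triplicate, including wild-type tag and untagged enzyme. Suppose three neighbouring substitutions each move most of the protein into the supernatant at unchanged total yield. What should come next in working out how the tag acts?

I first wonder whether the selection reagents could have produced this result. Chloramphenicol slows translation and binds the enzyme, either of which might favour folding, but the rebuilt clones need not encounter it before fractionation. Anhydrotetracycline is shared by all constructs, and unchanged yield argues against weaker induction. Aggregated enzyme may retain activity, which would blur the screen without undermining hits confirmed on gels.

Next I consider lysis and spinning. Lysozyme, if used, runs well below this roughly 30 kDa fusion. Sonication could disperse fragile aggregates, but moving most of the protein while the wild type still pellets would itself reflect a substantial change in assembly. A harder spin would distinguish small particles from soluble protein.

The tag is also a Tat export signal, so cleavage could release soluble enzyme. Losing about 4 kDa should be visible beside the two controls, however, and bulk export at this expression level is unlikely.

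I would therefore read the cluster as a local aggregation determinant and dissect it. I would vary hydrophobicity, charge and β-propensity at those positions and their flanks, delete the segment, and graft wild-type and mutant versions onto another soluble protein such as thioredoxin. That tests which chemistry matters and whether the segment is necessary and sufficient.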